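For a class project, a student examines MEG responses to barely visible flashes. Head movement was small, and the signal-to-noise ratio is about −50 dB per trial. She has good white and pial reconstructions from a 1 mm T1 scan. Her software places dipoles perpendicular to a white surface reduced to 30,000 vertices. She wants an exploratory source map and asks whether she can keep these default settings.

Question 1: When would the default directions be worth replacing?

Answer: They are worth replacing when evoked responses are clean and the head is still, so that errors of roughly 15° become detectable. Even then, full-resolution or patch-averaged white normals offer only about 10° of change. The worthwhile replacement is the unit vector from each white vertex to its pial counterpart, which differs by about 25°.

Question 2: Which fact decides this student's case?

Answer: Her signal-to-noise ratio decides it. At −50 dB per trial, noise swamps the field differences between candidate orientations. Good anatomy and a steady head cannot make up for that, so orientation is not what limits her fit.

Question 3: How should she proceed?

Answer: She should run the default inversion and read the map cautiously, as with any noisy recording. The exact noise level at which orientation stops mattering is not well established. If she wants reassurance, she can simulate patches with her noise and trial count, rotate the assumed directions, and see whether free energy stays within 3 of the true model.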